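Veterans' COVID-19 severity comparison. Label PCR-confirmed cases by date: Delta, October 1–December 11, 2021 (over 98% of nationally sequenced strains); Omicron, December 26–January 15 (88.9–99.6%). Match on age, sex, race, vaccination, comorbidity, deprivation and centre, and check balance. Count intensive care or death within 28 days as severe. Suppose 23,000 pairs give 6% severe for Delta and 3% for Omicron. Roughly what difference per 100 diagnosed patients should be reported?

The raw comparison is about 1,380 severe cases against 690, or three fewer per 100 patients. What matters is whether anything else that differs between the periods could move that appreciably.

Dating the variants produces unequal errors, because the Omicron window contains more Delta than the reverse. We can size this by assuming that 11% of the entire Omicron group actually had Delta, as the lowest national share suggests. With a 6% risk in those patients, the true Omicron risk would be about 2.6%, making the gap 3.4 per 100. The average contamination should be considerably lower, and the under 2% in the Delta window is negligible. Misclassification therefore slightly understates the difference.

The matching also cannot ensure that diagnosed patients represent the same slice of all infections. Home testing and scarce PCR appointments during the surge would remove mild Omicron cases, while admission screening would add patients who were critically ill for other reasons. Both would narrow the gap. Wider testing of mild cases could work the other way, but it would have to roughly double their relative capture to explain the whole result. Unrecorded prior infection or more recent boosters could contribute too, although explaining a halving would require a very large imbalance after matching on vaccination. These points mainly limit claims about intrinsic virulence, while your question concerns diagnosed patients.

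Report about three fewer intensive care admissions or deaths within 28 days per 100 diagnosed patients in the Omicron period than in the Delta period, among matched veterans. That is 3% versus 6%, a risk ratio of about 0.5. A rough 95% interval for the difference is 2.6 to 3.4 per 100, to be replaced by your paired estimate. No correction for date-based labelling is needed.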